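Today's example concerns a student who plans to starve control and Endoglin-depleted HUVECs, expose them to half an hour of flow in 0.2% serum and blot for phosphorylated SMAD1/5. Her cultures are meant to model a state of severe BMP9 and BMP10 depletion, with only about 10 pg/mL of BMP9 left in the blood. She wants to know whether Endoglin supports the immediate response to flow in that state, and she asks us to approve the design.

When does a design like this give the wrong impression? It does so when ligand-poor medium stands in for normal blood. Endoglin helps capture BMP9 and BMP10, so its loss can blunt an early response when they are scarce and leave that response intact when they are abundant. For a claim about healthy vessels, we would want unstarved cells in 20% serum, sampled early and after a day.

But look at the blood she is modeling. Ordinary serum holds about 0.5–15 ng/mL BMP9, and multiplying by 0.002 gives 1–30 pg/mL. That brackets her target, and both lie below the 50 pg/mL or so at which ALK1 responds half-maximally. Her medium suits her question, so she should go ahead.

First, she grows both sets of cells to confluence in complete medium and confirms the depletion of Endoglin. She uses one serum lot throughout, since lots differ in ligand content.

Second, she removes serum and growth supplement for four hours, which lets background phosphorylation fall.

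Third, she moves the slides into 0.2% serum and applies 1 or 30 dyn/cm² for 30 minutes. Static slides get the same medium change, so that fresh serum cannot be mistaken for an effect of flow.

Fourth, she lyses the cells promptly on ice with phosphatase inhibitors and blots for pSMAD1/5, total SMAD1 and a loading control. In control cells under these conditions, the higher shear should give the stronger signal.

Finally, she divides each normalized flow signal by its static counterpart and compares depleted with control cells at each shear, repeating the experiment with independent cultures.

If induction is weaker without Endoglin, she can take that at face value. It would mean that Endoglin supports the immediate flow response of cultured endothelium when ligand is scarce, which is exactly what she asked.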